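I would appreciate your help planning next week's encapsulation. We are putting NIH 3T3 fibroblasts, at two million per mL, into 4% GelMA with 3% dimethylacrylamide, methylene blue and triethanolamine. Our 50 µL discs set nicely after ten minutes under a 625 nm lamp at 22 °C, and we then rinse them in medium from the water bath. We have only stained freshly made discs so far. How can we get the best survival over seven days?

I would reorganise the day around keeping the cells cold until the dimethylacrylamide is out. Your discs set long before that monomer is used up, and its toxicity climbs steeply with temperature. Even a prompt warm rinse therefore heats the cells during heavy exposure.

**Beforehand:** Reduce the monomer to 2%, and move the lamp, moulds and medium to 4 °C. Try ten minutes at roughly 44 mW/cm² on a cell-free disc. It must stay intact for an hour at 37 °C, since chilled gelatine can look cured when it isn't.

**On the day:** Add newly harvested cells to ink cooled until just pipettable. Cast and cure at 4 °C. Stay at that temperature for two ten-minute soaks of 3 mL per disc, then incubate in fresh medium.

**Afterwards:** Assess survival and spreading immediately, the next day and at one week. Expect a temporary early decline. Measure stiffness too, and standardise the chilling interval, because precooling can make GelMA firmer. The evidence for cold protection is modest, so include a batch cured at 22 °C.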